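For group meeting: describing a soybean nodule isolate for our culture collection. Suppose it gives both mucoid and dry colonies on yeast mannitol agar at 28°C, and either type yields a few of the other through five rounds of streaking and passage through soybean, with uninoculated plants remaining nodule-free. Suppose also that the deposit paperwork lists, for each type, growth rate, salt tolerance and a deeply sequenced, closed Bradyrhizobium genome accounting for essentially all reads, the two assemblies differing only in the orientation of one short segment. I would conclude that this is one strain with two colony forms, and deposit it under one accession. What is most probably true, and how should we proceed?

Two colony types from a nodule first make me think of a mixture. Streaking purifies only if a colony starts from one cell, and rhizobial slime can carry a companion through several rounds. Plant passage does not settle that either, since nodules can house more than one occupant. The nodule-free controls argue against stray rhizobia in the plant test, but say nothing about passengers in the inoculum.

The sequencing does address this. An unrelated companion abundant enough to change colony appearance should contribute a noticeable share of reads, yet one closed Bradyrhizobium genome accounts for essentially all of them in each type. Two different bradyrhizobia could share a 16S sequence, but they would differ at many positions across complete genomes, and these do not. Loss of a plasmid or symbiosis genes would also show in the assemblies, and would not readily reverse.

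Could the plates alone be responsible? Mucoidy depends on medium and colony age, but here both forms arise under the same conditions and mostly breed true. That points to an inherited state with occasional switching in both directions. A short invertible segment fits well, since flipping a promoter or part of a gene can reversibly change surface polysaccharide production. With one assembly per type, the inversion is only associated with the phenotype, though the identity of the strain does not depend on proving cause. Any differences in growth rate or salt tolerance would be compatible with such a switch, and they are already recorded separately.

I am confident that this is one strain with two colony forms, most probably through phase variation, with the inversion as the likely but unproven switch. I would go ahead with the single accession, describing both forms and their interconversion and attaching both genomes.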